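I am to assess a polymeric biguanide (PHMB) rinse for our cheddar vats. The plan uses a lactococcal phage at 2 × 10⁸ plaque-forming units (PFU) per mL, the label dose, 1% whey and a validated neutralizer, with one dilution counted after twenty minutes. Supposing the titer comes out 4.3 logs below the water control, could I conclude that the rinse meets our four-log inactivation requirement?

I would be equating one countable thing with one individual, both before and after a treatment. Wherever individuals can stick together, a group registers once, and numbers fall although nothing has been removed. Magnetic beads carrying RNA do this in pure water, probably because the RNA links them. Many beads then behave as one easily caught particle, flattering the separator under test.

My rinse could be flattered too. PHMB can aggregate phages while leaving them intact, and each aggregate gives one plaque. In principle, groups of ten would make a true 3.3 logs read as 4.3, and I would approve a failing product. The neutralizer control cannot expose this, because its phage never meets active PHMB.

So that single figure would not establish a pass. I will sample at 0, 2, 10, 20 and 30 minutes in three trials, and calculate a separate titer from each consecutive tenfold dilution. If dilutions repeatedly disagree, or titers repeatedly rebound beyond the water control's scatter, I will record inactivation as not quantifiable, with aggregation suspected. If they behave, I will write "reduction in PFU" and request electron microscopy before calling it kill, since stable clumps could pass both checks.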